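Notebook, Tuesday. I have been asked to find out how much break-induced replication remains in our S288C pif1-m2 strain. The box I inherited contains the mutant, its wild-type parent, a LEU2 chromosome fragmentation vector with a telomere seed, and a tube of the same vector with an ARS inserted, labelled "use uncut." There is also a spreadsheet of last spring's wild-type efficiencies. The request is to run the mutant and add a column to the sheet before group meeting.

I should think about the denominator before starting. The uncut vector needs no repair, so it looks as though it should report competence in any strain. But it carries the seed, and such a circle can give no colonies in pif1-m2. Heavier plating may not help. With zero colonies I would have no ratio, and with a handful I could get a flattering one that hides the defect.

I need a CEN/ARS LEU2 plasmid with no telomeric sequence. pRS315 will do.

That also rules out simply adding a column. Last spring's values used the other circle. If pRS315 transforms better, my ratios will fall for that reason alone, and I would be blaming the mutation for a change of plasmid. I have to run wild type again.

My plan is as follows.

1. I will pilot both circles in both strains to choose dilutions. The failure is known for only one vector, so I want to see what ours does. For the seeded circle in pif1-m2, I will plate everything undiluted.
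2. For each experiment, I will split each strain's competent cells between 100 ng of linearized vector and 100 ng of pRS315, then select without leucine.
3. I will examine the raw counts before dividing. If both circles fail, I will check my cells and plates. If only the seeded one fails, only in the mutant, I will record a plasmid incompatibility and draw no conclusion about BIR from it. Blaming the seed firmly would take the same backbone without it.
4. I will calculate (linear colonies / fraction plated) / (pRS315 colonies / fraction plated).
5. I will do at least three independent experiments, expressing the mutant relative to its same-day wild type in a new sheet.

Some residual BIR would not surprise me, since a little Pif1 probably still reaches the nucleus.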